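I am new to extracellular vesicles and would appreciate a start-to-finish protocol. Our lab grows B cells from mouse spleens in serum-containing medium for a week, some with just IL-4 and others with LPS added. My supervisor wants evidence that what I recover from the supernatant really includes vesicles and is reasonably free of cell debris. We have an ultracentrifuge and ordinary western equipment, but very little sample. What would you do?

Pick CD9 as your vesicle marker, because that choice decides whether your IL-4-only samples get a fair test. Week-old cultures given only IL-4 release vesicles in which CD9 blots dependably, while CD81 and CD63 often go undetected. With LPS alone, CD81 turns strong and CD63 is weak, and with both stimuli all three are strong. Treating these markers as equivalent, or choosing CD81 because it sits on the B-cell surface, could have you discarding real vesicles from one whole group.

Start by clearing the supernatant with successive spins of 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes. Pellet what remains at 118,000 × g for 70 minutes. Do the same with medium that never saw cells, as your serum may contain CD9.

Next, make a practice preparation from each group and confirm that your antibody detects mouse CD9 in it. Aim for about 10 µg of protein per lane. If that is too much, use a dilution series of the practice material to find the least you can detect.

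For the real blot, use non-reducing SDS buffer and include both the medium pellet and a cell lysate. Inspect the transfer with Ponceau, then slice the membrane at roughly 50 kDa. The lower strip gets anti-CD9, with a band expected at 22–27 kDa. The upper strip gets anti-calnexin, which reports debris at around 90 kDa.

Keep preparations whose CD9 stands clearly above the medium lane and whose calnexin is undetectable, as long as the lysate is calnexin-positive. When CD9 fails to appear, try a known positive before throwing anything away.

The marker pattern is not widely established, and an undetected protein may simply be scarce. If your mice differ in age or you alter the culture conditions, compare all three tetraspanins on practice material first.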